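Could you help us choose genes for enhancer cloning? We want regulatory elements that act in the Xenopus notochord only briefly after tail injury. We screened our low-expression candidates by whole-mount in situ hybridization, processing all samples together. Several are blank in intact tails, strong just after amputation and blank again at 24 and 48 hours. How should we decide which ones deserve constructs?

The usual choice would be the genes with the sharpest pulse, but a steadily expressed gene can give that same pattern. Amputation lets reagents into an otherwise poorly permeable notochord, and wound closure shuts them out again.

Before cloning, repeat the screen with conditions chosen on healed stumps.

1. Lengthen proteinase K treatment to 15 minutes. Start your pilot at 10 µg/mL and room temperature, aiming for notochord signal with an undamaged tip.
2. Wash in PBS with 0.2% Tween for 10 minutes each time.
3. Leave samples in BM Purple with levamisole for roughly 24 hours, watching matched sense controls for background. Include newly cut tails as positives.
4. Fix intact tadpoles, then cut and hybridize them. Specific notochord signal means the gene was on before injury.

Set aside candidates that prove to be expressed throughout. The longer schedule comes from qualitative work on very few genes and does not justify ranking by intensity. Build constructs only for genes whose pulse also appears when you hybridize on sections.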